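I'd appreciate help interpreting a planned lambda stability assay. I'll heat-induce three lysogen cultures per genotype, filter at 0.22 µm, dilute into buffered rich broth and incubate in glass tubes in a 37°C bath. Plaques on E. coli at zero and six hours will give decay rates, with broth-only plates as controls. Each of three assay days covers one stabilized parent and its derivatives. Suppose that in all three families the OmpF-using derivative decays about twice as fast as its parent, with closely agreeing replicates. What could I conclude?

It helps to follow a phage particle through your assay. It is assembled in a warm cell, released, filtered, diluted, held at 37°C and finally asked to infect a lawn. Its experience will differ a little between days, through bath temperature, broth and the condition of the plating cells. However, each derivative shares its day with its own parent, so those shifts largely cancel. Any constant difference in plating efficiency also cancels between zero and six hours. To create your result, handling would have to double the derivative's loss selectively on three separate days, across independent lysates, which is unlikely. Day effects matter only if you compare absolute rates between families.

During the wait, the particle could also be lost by sticking to glass or meeting receptor-bearing membrane fragments that passed the filter. An OmpF user might be more susceptible to such fragments. But rich broth limits adsorption to glass, and dilution greatly reduces encounters with debris. That route would have to remove phage as quickly as the parent's entire decay process, which is improbable in a well-diluted lysate. Filtration has also removed the cells that could support replication.

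Finally, particles may not all be equally fragile, and the weakest may die before your first sample. Two time points cannot reveal that, so your rate is an average over six hours. Early loss of fragile derivative particles would tend to understate the difference.

You could conclude that, in all three backgrounds, the OmpF-using derivatives lose infectivity about twice as fast as their parents in broth at 37°C, supporting a stability cost associated with the mutations that confer OmpF use. Report the derivative-to-parent rate ratio for each family. With roughly exponential decay, this means about half the half-life. Destabilization of the J protein is a reasonable explanation, although plaque counts alone do not establish the mechanism.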